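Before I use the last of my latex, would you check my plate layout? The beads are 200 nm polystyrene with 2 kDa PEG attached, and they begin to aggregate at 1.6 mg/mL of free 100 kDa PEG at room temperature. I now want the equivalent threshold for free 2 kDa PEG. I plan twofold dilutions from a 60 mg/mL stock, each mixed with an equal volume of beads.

Remake the stock at 300 mg/mL. Your strongest well would contain only 30 mg/mL, and the whole plate would probably stay dispersed. With these grafted beads, expect short PEG to require 40–50 times the long-chain mass concentration, around 65–80 mg/mL for you. Ordinary size scaling falls far short of this. Set up final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL and watch for quickly forming sediment. That multiplier is a rough guide with little evidence behind it, so save some latex for refining or extending the range.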